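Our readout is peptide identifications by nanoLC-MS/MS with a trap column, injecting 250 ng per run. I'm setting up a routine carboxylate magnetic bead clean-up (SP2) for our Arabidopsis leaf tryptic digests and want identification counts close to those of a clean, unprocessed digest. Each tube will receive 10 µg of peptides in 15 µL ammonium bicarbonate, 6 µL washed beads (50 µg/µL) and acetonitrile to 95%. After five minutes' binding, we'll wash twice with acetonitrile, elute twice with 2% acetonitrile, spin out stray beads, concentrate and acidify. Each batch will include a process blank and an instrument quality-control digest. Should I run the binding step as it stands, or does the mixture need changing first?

I start with 15 µL of digest and 6 µL of beads, making 21 µL of aqueous liquid. Reaching 95% takes 399 µL of acetonitrile, for 420 µL in total. The 300 µg of beads gives 30 µg per microgram of peptide, at about 0.7 µg/µL. That offers plenty of surface and short diffusion distances for a five-minute binding.

Could peptides stay in the supernatant? In bicarbonate, both the beads and the acidic peptides start out negatively charged. At 95% acetonitrile, however, capture is driven mainly by poor solvation and polar interactions with the bead surface, which favour charged peptides. Acidifying would neutralise carboxyl groups and could make peptides more soluble in the solvent, so I see no reason to add acid here.

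Could the salt interfere? Its concentration isn't given, but even 100 mM would fall below 4 mM after dilution. I wouldn't expect that to split off a bulk aqueous layer, and any bicarbonate deposited on the beads is volatile during concentration.

The acetonitrile washes are poorer solvents still, so bound peptides should stay put. Switching to 2% acetonitrile reverses the conditions that held them, and the second elution collects what remains in the wet pellet. Some very hydrophobic or strongly basic peptides may lag, but changing the binding mixture wouldn't fix their elution.

Spinning removes stray beads, and concentrating and acidifying leaves a sample suited to the trap. Very hydrophilic peptides that escape the trap would also be lost from the unprocessed digest. Tube walls will take a little, but 10 µg is forty injections' worth, so this isn't trace handling. Even 70% recovery would deliver 175 ng of a nominal 250 ng, and identifications generally fall much less than proportionally with load. The blank and quality-control digest cover contamination and instrument drift.

I expect counts close to those of the clean digest, and I'd run the binding step as it stands.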